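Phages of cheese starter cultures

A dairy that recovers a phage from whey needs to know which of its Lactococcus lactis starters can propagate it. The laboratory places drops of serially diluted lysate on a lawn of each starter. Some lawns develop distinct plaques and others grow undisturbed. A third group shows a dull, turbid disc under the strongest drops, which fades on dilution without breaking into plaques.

The third group cannot yet be classified. Plaques appear only when successive infections spread far enough before the lawn matures, so a starter may release new phage without showing any. Listing it as a non-host could keep the phage circulating in the dairy. However, abortive infection or a bacteriocin in the lysate can produce the same disc, and repeating the plate will not separate these explanations.

The deciding measurement is whether phage numbers increase in broth. Inoculate an exponentially growing culture with roughly one phage per ten cells and incubate for 24 hours under suitable conditions, typically 30 °C for lactococci. Titrate cell-free samples from the beginning and end on the propagation strain. Include phage without cells, starter without phage, and phage with its usual host.

Compute log10(final titre / starting titre) in at least two independent experiments, each duplicated. A consistent rise greater than titration error and any change without cells identifies a host, reported as amplifying in broth without plaques. Otherwise, report that no amplification was detected under these conditions. The share of such hosts cannot be predicted for a new collection, so test every doubtful starter.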